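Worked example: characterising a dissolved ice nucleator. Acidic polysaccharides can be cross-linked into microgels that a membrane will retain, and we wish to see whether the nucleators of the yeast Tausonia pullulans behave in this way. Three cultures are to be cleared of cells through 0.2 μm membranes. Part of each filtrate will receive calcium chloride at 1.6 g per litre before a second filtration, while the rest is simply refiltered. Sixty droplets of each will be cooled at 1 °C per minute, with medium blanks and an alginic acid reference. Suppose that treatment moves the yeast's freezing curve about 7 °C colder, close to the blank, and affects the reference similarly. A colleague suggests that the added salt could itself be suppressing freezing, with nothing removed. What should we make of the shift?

Consider what a dissolved nucleator experiences. It passes through the first membrane and then meets roughly 14 mM calcium chloride. If it carries enough acidic groups, calcium begins bridging it to its neighbours within seconds to minutes, and aggregates that grow large enough stay on the second membrane. Its untreated counterpart passes through again, which accounts for ordinary losses to the filter.

Any molecule reaching a droplet now sits in slightly saltier water. Three ions per formula unit give about 0.04 osmoles per kilogram, lowering the melting point by roughly 0.08 °C. Even if nucleation were depressed twice as much, this would fall about fortyfold short of 7 °C. The droplet stays dilute throughout cooling, because salt concentrates only after ice has formed.

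Could calcium instead disable the molecule while leaving it in solution? Such dilute salt is unlikely to denature it, and the activity would have to vanish almost completely to approach the blank. Specific binding could mask a nucleating surface, but on an acidic polymer that same binding promotes cross-linking. Alginic acid, which is known to gel at these calcium levels, responds similarly, making retention the more economical explanation.

The shift is therefore best read as calcium-induced aggregation and removal of most of the nucleators, and freezing suppression by the salt cannot account for it. This supports acidic, polysaccharide-like behaviour without establishing chemical identity. Recovering activity from the membrane with EDTA would confirm retention directly, but the reading is reasonable as it stands.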